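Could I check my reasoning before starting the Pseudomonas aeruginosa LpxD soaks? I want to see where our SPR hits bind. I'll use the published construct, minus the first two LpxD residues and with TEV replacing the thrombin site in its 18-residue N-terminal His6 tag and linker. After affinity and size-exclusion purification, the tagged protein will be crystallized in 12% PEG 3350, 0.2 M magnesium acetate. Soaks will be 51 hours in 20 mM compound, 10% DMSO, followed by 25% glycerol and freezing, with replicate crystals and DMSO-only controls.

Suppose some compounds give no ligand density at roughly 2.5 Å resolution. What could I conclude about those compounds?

The tag stays on, so my first thought is where those 18 residues end up. A flexible linker can settle into a pocket on its own or a neighbouring molecule, and if the lattice held it in the active site, it could keep a real binder out.

For that to explain your empty maps, though, it would have to occupy the relevant pocket in most copies and resist displacement by 20 mM compound for two days. Most such linkers are disordered. You have also replaced the thrombin sequence and shortened the connection, so any contacts made by the published linker wouldn't be expected simply to carry over. And a peptide bound firmly enough to block the site should be visible at 2.5 Å in the DMSO-only structures you're already collecting. I see no reason to change the construct or cleave the tag.

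The soak itself is generous. Fifty-one hours is ample for a small molecule to diffuse through an ordinary protein crystal. Taking a Kd of 100 µM as an illustration, even 1 mM of dissolved compound would give roughly 90% occupancy of an accessible site, if the affinity holds in the crystal. The resolution is good enough to see a well-occupied, ordered ligand.

So for compounds that give no density across replicate crystals, you can conclude that they didn't form a detectable, ordered complex under these conditions, and their binding sites remain unassigned. That doesn't overturn the SPR result. Real binders often fail to appear in soaks, because solubility, affinity in the mother liquor, retention during cryoprotection and a single well-defined pose all have to cooperate.

Go ahead as planned. Record those compounds as "SPR hit, no interpretable density on soaking", and base your structural design on the ones that do appear.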